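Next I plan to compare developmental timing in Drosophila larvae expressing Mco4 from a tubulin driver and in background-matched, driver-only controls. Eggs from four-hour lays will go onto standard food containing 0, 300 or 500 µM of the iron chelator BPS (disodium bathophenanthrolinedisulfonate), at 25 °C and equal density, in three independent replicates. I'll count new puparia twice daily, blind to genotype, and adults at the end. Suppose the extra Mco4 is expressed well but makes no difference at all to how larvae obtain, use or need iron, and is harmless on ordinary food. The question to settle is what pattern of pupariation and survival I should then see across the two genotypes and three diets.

I first ask whether BPS can do in fly food what it does in a simple culture medium. It needs to bind ferrous iron and keep it away from cells. Yeast-based food contains plenty of iron, but roughly tens to a hundred or so micromolar. At three BPS molecules per iron, these doses could bind about 100 and 170 µM, so I expect real restriction, with its severity depending on the recipe.

Could 500 µM kill larvae for some other reason? BPS is charged and crosses membranes poorly, and the added sodium is only 1 mM. Binding of other metals is possible, but iron depletion is the likeliest main effect. More importantly, unrelated toxicity would have to affect the genotypes differently to change my comparison, and I have no reason to expect that. Adding iron back would check the cause of any deaths.

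I also wonder about the burden of expression, but Mco4 is harmless on ordinary food, and the controls share both the driver and the background, so a hidden cost large enough to separate them seems unlikely.

I therefore expect the genotypes to match on every diet. Without BPS, both should pupariate around five days after laying and survive well. At 300 µM, both should be delayed, perhaps with some losses. At 500 µM, both should be later still, with fewer puparia and adults. I would keep counting until the stragglers finish, and expect a diet effect with no genotype effect or genotype-by-diet interaction.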